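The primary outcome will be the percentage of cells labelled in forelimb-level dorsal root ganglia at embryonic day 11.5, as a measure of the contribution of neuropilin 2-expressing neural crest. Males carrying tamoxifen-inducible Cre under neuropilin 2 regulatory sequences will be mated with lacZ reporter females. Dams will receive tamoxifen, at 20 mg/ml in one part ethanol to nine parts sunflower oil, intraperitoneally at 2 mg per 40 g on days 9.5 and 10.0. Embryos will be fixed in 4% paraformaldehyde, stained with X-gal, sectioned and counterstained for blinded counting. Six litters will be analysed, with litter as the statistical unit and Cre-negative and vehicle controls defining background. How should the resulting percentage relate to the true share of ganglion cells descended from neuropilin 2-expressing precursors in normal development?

A cell will be counted as labelled only if it or an ancestor expressed enough Cre while tamoxifen was active, recombined the reporter, and then made enough β-galactosidase to stain. Each step loses some true descendants. The two injections cover roughly E9.5 to E11, so precursors that expressed neuropilin 2 only outside that interval will be missed. Within it, recombination will be incomplete, and cells that recombine late may not stain by E11.5. All these cells remain in the denominator. Errors in the opposite direction should be small if the driver follows normal expression, and the Cre-negative and vehicle controls will measure background staining and tamoxifen-independent recombination.

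Tamoxifen can compromise pregnancy, which raises the question of whether the embryos will represent normal development. The dose is 50 mg/kg on each of two occasions, within the usual range for mid-gestation labelling, and collection comes only two days after the first injection, well before problems with late gestation or delivery. An occasional resorption would reduce the number of embryos available. To bias the percentage, treatment would have to alter the survival or growth of this lineage relative to its neighbours, or selectively remove embryos with unusual lineage shares. Neither is likely to an appreciable degree over this interval, so the regimen can stand.

Counts will be combined within each litter, corrected for background and reported as the mean of six litters with a confidence interval. That interval will describe the precision of the labelled fraction, without accounting for descendants that escaped labelling. Because recombination efficiency is unknown, no scaling factor will be applied, and unlabelled cells will not be assigned to a neuropilin 2-negative lineage.

The percentage should therefore underestimate the true share, possibly substantially, and will be read as a lower bound on the contribution of neuropilin 2-expressing precursors.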